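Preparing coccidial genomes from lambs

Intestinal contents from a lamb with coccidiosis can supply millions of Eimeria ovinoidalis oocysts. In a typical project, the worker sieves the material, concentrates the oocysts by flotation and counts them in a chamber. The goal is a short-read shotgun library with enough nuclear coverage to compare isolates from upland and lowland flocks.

Schedule extraction for about five weeks after collection. Until then, hold the cleaned oocysts, unfrozen and agitated, in 2% potassium dichromate at about 21°C. Immediate extraction may produce scarcely any parasite sequence, whereas aging can multiply coverage dozens of times, probably through decay of host and bacterial DNA. Sporulation alone delivers little of this benefit, and the additional weeks add no appreciable organellar burden. Support for the exact interval is slight and comes from a chicken species. Confirm it by weekly qPCR, extracting when parasite nuclear copies per nanogram stabilise.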